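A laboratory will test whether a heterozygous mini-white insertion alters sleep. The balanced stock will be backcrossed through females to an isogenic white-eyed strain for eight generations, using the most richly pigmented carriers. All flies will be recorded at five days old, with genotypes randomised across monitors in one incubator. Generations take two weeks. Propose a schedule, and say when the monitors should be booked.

Model answer. Differences between monitors are an obvious concern, but randomisation prevents them from systematically favouring a genotype.

The timetable depends more on an untested assumption, that a strong marker identifies the desired insertion. Marker output reflects position and copy number. If a stock has an additional copy, crossing can uncouple the two, and choosing by strength may discard the intended one early and irreversibly.

Sixteen weeks of selecting rich pigment could therefore deliver sleep records for an unrelated insertion. A lethality test would be no safeguard. The jeb[k05644] allele gives orange eyes, a second insertion in its stock gives red, and both kill homozygotes. How often other stocks behave like this is unknown.

The schedule should begin with validating a transposon–gene junction PCR on the original and recipient strains. Every generation then needs time to compare flies of equal age and sex, found a line from each shade, and genotype founders after breeding. Book provisionally for about week eighteen, but confirm only when a junction-positive line produces one pigmented shade and passes repeat genotyping. Allow extra generations if shades are still separating.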